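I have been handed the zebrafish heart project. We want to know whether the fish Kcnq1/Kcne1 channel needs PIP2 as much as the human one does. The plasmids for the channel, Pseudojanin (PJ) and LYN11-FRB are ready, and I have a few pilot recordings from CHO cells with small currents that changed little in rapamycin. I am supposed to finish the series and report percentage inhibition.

I should compare current density without rapamycin against phosphatase-dead controls before interpreting any percentage. PJ is always active and probably reaches membrane lipids from the cytosol. With its anchor, it can remove nearly all of a sensitive current in advance, leaving rapamycin little to inhibit. This varies among channels and labs, so I must test it for the fish channel.

My plan is as follows.

1. I will prepare channel-only cells and cells that also carry dead PJ plus anchor, PJ plus anchor, or PJ alone. Each single-activity variant plus anchor will help me separate PIP2 from PI4P effects.
2. I will pick cells by fluorescence and keep those with tiny currents, since they may be the most affected.
3. I will record 10–25 cells per group without rapamycin, two minutes after break-in.
4. I will divide end-of-pulse and peak tail currents by capacitance. At each voltage, basal inhibition = 1 − (mean test density / mean dead-control density).
5. I will compare the dead control and PJ alone with channel-only cells, then compare PJ with and without anchor to estimate what the anchor adds.
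6. If baselines match, I will add rapamycin and compare after/before ratios with time-matched dead controls. Otherwise I will report the loss and treat any response as describing only the surviving current.
7. If too little remains for acute depletion, I will consider a voltage-sensitive phosphatase. Lower or briefer PJ expression might help, but would need a fresh baseline check.

To tell silent channels from missing ones, I will measure surface and total channel protein, with an export blocker as the positive control. Seeing Tubby at the membrane would not reassure me, because it can stay there while current is suppressed. Any basal loss would suggest low apparent PIP2 affinity, though I would have measured neither lipid nor affinity.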